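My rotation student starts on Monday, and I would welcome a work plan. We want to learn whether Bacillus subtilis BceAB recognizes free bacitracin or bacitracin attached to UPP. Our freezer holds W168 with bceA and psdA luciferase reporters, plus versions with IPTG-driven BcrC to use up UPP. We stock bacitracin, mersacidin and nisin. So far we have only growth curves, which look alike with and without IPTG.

Have the student begin by making bcrC deletions and complemented strains. Raising UPP may expose its role more cleanly than your IPTG strains can. Those may lose around half their signal through a general effect that neither growth curves nor viability tests reveal.

Next come the titrations. Use bacitracin and mersacidin on the bceA reporter, and nisin on the psdA reporter. Cover zero through saturation where growth permits, and measure luminescence divided by OD after roughly half an hour.

For the analysis, plot raw values first. Then set each curve's floor to 0 and ceiling to 100, and fit y = 100/(1 + (EC50/dose)^h) for the midpoint EC50 and slope h. An F test shows whether one EC50 suffices for all strains.

If the complex is recognized, extra UPP should lower the bacitracin EC50 and leave both lipid II-binding controls alone. If all three responses shrink with unchanged midpoints, the effect says nothing about UPP.

The record across labs is uneven, so this may not work for you. Pilot one plate, including the complemented strain, before committing the rotation.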